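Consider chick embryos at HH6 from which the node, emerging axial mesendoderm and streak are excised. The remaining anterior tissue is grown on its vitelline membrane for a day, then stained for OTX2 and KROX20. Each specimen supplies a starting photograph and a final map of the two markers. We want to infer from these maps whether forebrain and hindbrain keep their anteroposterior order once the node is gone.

A domain's final position equals its starting position plus its displacement. Final order therefore reports patterning only if domains do not move past one another.

Excision breaks that condition. It leaves two neural halves and a slot. Loosely confined, the halves fold independently, advance, collide and protrude backwards into the slot. OTX2 can thus finish behind KROX20 without any cell changing identity.

Two requirements follow. To eliminate the gap, clear away yolk and saline, then push the edges into contact with an eyelash knife. To restrain extraembryonic spreading while they heal, burn small membrane spots close around the entire explant with a soldering iron at about 250°C. Confirm contact, record orientation and incubate for about 24 hours.

The inference also requires an absent node and harmless confinement. Therefore, analyse CHORDIN-positive explants separately, and include confined intact embryos and stage-matched explants retaining the node.

Only example movies and stains support the combined remedy, so pilot the burn distance and check movement by time-lapse. Preserved order shows that coarse patterning needs no node after excision.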